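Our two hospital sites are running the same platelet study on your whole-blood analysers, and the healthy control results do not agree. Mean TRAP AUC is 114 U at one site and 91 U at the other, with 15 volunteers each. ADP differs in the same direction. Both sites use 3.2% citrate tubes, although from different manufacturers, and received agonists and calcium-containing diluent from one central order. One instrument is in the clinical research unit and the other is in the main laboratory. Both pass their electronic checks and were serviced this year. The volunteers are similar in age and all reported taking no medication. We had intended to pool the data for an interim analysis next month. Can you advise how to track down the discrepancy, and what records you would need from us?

The likeliest cause is a difference in time from collection to testing, especially if the research unit runs samples immediately. With calcium-containing diluent, citrated blood tested within minutes can read low enough on both TRAP and ADP to explain your gap. Plain saline appears to avoid this for TRAP only, so fix the timing.

1. Standardise on 30 to 60 minutes of undisturbed rest at room temperature.
2. Hand-carry samples, since pneumatic transport can reduce aggregation.
3. Use one tube brand and lot, fully filled.
4. Match agonist reconstitution, storage, pipetting and diluent warming.

Then draw both tube brands from five volunteers and test each on both instruments at matched times. If the gap persists, swap reagent aliquots, then operators. If it stays with one instrument, request a service check.

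Please send collection and run times, transport details, raw curves, platelet counts, consumable lots, QC logs and both procedures. Hold off pooling until resolved, or stratify the interim analysis by site.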